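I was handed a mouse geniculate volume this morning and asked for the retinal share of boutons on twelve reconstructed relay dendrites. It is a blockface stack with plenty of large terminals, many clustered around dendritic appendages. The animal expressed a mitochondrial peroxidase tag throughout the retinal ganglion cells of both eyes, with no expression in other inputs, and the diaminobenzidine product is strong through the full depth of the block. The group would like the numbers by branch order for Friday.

What will my identification rest on? In unlabeled tissue, I would be relying on pale mitochondria, and that can inflate the count. The dendritic terminals of interneurons, called F2 boutons, reach similar volumes and can also look pale. There I would have to search each candidate for incoming synapses and follow it to its parent. Reports of that overlap are mixed, so anyone with an unlabeled stack should check it by scoring known interneuron terminals blind.

Here, though, the ganglion cells carry their own tag. An interneuron terminal will lack the reaction product however large it is, so it has no route into my retinal count. I can count labeled boutons in the usual way, with no F2 screen.

First, I will list every bouton that synapses on the twelve dendrites, whatever its size, and note the branch order and dendrite type. Each gets one identifier so that I do not count it again in a later section.

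Second, I will page through each bouton and score its mitochondria as labeled or unlabeled. If a bouton has no mitochondria, I will read the label from the nearest ones in its parent process. Any that leave the volume before I find one will be listed as unreadable and kept in the total.

Third, I will calculate L/N, where L is the number of labeled boutons and N is the number of all boutons on that part of the dendrite.

Finally, I will tabulate that fraction by branch order within each dendrite type, with the raw counts and the number of unreadable boutons alongside. The methods note will say that retinal terminals were identified by the peroxidase tag. I can start the first dendrite this afternoon.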